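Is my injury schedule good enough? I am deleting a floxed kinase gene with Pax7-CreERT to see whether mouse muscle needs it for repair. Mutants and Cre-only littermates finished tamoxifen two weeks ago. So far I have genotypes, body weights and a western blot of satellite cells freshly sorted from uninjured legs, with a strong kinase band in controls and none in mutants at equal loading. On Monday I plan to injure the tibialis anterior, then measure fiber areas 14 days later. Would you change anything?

Your blot shows that freshly sorted cells already lack the kinase, and that settles the schedule. Trouble arises with stable proteins such as CaMKII, which can linger in quiescent satellite cells for three months after deletion and mask a repair defect. Those targets call for a preparatory injury, full regeneration and confirmed protein loss before a second, measured injury. Your cells lost the protein without dividing in culture or during repair, so they will start out depleted. Injure once on Monday and harvest at day 14. An extra round would only complicate interpretation.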